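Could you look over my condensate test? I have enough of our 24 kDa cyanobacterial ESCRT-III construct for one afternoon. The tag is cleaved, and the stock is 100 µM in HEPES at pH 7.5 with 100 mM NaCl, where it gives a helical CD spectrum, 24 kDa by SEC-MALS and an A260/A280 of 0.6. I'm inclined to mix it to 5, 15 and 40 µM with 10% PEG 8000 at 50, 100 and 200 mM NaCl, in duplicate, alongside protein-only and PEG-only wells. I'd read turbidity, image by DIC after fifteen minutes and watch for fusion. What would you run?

Your stock looks fit for the job. The helical spectrum and monomeric mass argue against starting with unfolded or aggregated material, the absorbance ratio makes substantial nucleic acid contamination unlikely, and cleavage removes the worry that the tag drives condensation. The mixing also works. At 40 µM, the stock takes up 40% of the well and contributes 40 mM NaCl, so even your lowest salt condition is reachable with concentrated, salt-free PEG.

The main uncertainty is whether this construct can make the contacts that condensation needs. Cyanobacterial ESCRT-III proteins normally assemble into large rings or rods, while yours runs as a monomer. If droplets depend on that assembly, you could get clear wells even though the native protein condenses. I would not stop for that, because SEC-MALS dilutes the sample in uncrowded buffer and can miss the weak interactions that PEG and lower salt may favour. A monomer can perfectly well form droplets, and your grid is a direct way to find out whether this one does.

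Turbidity alone could mistake precipitate for condensates, but DIC and fusion should separate them. Round particles that stick together without relaxing would remain ambiguous, since they could be gels or droplets that have already hardened. Your PEG-only wells cover particles from the crowder, and the protein-only wells show whether crowding is required. Slow nucleation could escape a fifteen-minute look, although that seems a smaller risk at 40 µM in 10% PEG, and you will be watching beyond that point for fusion anyway.

I would run it exactly as you have laid it out. Fusing droplets that become more abundant with protein concentration would show that this construct forms liquid condensates under crowding, while clear wells would speak only for this construct over this range.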